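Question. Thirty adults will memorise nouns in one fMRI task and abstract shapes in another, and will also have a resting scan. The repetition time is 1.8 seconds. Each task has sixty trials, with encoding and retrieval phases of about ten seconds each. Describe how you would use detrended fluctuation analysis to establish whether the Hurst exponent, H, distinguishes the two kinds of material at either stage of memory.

Model answer. Each phase is too short to analyse alone, so its occurrences must be pooled into an artificial time series. Constructing a series can change the very temporal pattern that is to be measured. Values obtained before and after such an operation therefore need not be comparable.

For task BOLD, the direction is known from observation. Joining short, phase-locked segments generally increases H from around 0.7 to 0.9 or more, near the value for segmented rest. This may reflect altered trial rhythm or greater emphasis on haemodynamic smoothness. Using whole runs as the baseline would invite the false conclusion that both materials increase persistence, while the resemblance to rest could suggest that nothing informative survives.

Differences do survive, and are found by comparing similarly processed series locally. For every region, I would cut six volumes from each phase onset and join them in order, making four series of 360 points. A fifth would consist of shuffled six-volume pieces of rest. After demeaning, cumulative summation and quadratic detrending within windows, I would fit log fluctuation against log window size over small scales that are straight for all five. Shuffling individual time points should return H near 0.5. Finally, I would compare nouns with shapes within each phase, and each with segmented rest, region by region, treating H as a comparative index of short-scale structure.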